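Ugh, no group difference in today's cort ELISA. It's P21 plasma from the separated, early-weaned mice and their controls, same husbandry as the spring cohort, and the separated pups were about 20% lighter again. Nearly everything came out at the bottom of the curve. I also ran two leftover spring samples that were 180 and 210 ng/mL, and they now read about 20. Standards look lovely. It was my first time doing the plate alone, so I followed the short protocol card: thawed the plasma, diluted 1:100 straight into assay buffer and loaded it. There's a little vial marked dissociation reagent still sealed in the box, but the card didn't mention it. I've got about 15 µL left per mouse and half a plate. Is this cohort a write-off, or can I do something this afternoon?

It's very unlikely to be a write-off, and you can rerun this afternoon. That sealed vial is almost certainly the cause. Most plasma corticosterone is protein-bound, and the reagent releases it. Standards don't need that step, so they looked fine while your spring samples fell about tenfold.

- Check the full kit insert. A common version is 5 µL plasma plus 5 µL room-temperature dissociation reagent, mixed and left at least five minutes, then 490 µL assay buffer for 1:100. That leaves you 10 µL.
- Start from neat plasma, since treating today's dilutions isn't validated.
- Run fresh standards and both spring samples, if any remains. Readings near 180 and 210 confirm the fix.
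- Count wells first. Half a plate fits about 12 mice in duplicate after standards, blanks and spring samples. If you have more, balance the groups across this run and a new plate, or keep everything at −80 °C for one full plate.

If the spring samples stay low, stop before using more plasma and test a fresh aliquot with new reagent, or ask the manufacturer about solvent extraction. Don't rescale today's numbers, because the bound fraction varies between mice. And add the missing step to that card, since anyone following it would have had the same result.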